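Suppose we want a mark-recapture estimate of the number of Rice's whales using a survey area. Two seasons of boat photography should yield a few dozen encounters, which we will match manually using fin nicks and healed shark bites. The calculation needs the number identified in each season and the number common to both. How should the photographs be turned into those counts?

Begin with the simplest estimator, N = ab/m, where a and b are the seasonal counts and m is their overlap. Missed matches inflate N, and false ones shrink it.

A match needs features legible twice. Whales surface at varied headings, and oblique views foreshorten fins, yet depressed cookiecutter scars can stand out in those views. An angle cutoff can therefore remove evidence linking plain-finned animals across seasons. It follows that the catalog should retain readable features at any angle or distance, with focus and contrast graded separately from fin presentation.

To guard against false links, demand two concurring examiners, one conspicuous feature and, for plain fins, multiple body marks.

Poor images can still cause matching errors, so entry to the catalog cannot guarantee entry to the estimate. Sum focus (1 excellent, 4 moderate, 9 poor) and contrast (1 ideal, 3 reasonable, 9 poor), treating 12 or more as poor. Exclude those images before counting a, b and m, or correct for quality in the model, and report N as the number of identifiable whales.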